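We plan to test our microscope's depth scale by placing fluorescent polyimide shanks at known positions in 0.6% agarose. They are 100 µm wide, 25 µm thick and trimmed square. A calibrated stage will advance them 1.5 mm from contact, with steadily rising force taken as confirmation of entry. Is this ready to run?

Your plan equates pushing farther with getting farther in. A yielding material can retreat ahead of a tool, so growing resistance may mean either compression in front or rubbing alongside.

Your square ends could penetrate well short of 1.5 mm, and you would blame the microscope for the shortfall.

Run a pilot first. Blunt shanks can form conical cracks and squeeze the agarose, with force rising tens of times faster than for straight cracks. Thin, sharp ones usually cut straight at almost level force, with penetration close to travel. Switch to 30° points and drop rising force as your criterion. Because experience varies among labs, film from the side with DiI (2 mg/mL in ethanol) to verify crack shape and true depth. If force still climbs, measure it during withdrawal, where a substantial pull suggests friction or adhesion.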